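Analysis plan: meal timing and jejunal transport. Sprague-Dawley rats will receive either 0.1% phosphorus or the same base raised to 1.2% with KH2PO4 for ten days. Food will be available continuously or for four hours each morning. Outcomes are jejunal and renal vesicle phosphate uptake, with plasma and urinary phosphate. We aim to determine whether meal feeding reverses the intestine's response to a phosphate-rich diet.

The KH2PO4 diet changes acidity and potassium together with phosphate, so the two-diet contrast cannot answer this question, even with a chloride salt control. Each schedule will therefore include a third diet, initially containing 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. This diet and the base will be adjusted to pH 7.2, measured in identically prepared water slurries. Sodium and potassium will be balanced across all diets.

We will standardize the interval from feeding to sampling and record intake. Urine pH and blood bicarbonate will reveal any remaining difference in acid load. Lower renal uptake and higher urinary phosphate will confirm loading.

Jejunal uptake will be modeled by diet, schedule and their interaction, with the rat as the unit. The primary contrast is matched high phosphate against the base. A rise under meal feeding will be credited to phosphate only if both supplemented diets produce it. A rise with KH2PO4 alone will implicate the formulation.

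We retain the acidic arm because evidence that acidity reverses adaptation is indirect and findings vary between laboratories. Conclusions will exclude paracellular absorption.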